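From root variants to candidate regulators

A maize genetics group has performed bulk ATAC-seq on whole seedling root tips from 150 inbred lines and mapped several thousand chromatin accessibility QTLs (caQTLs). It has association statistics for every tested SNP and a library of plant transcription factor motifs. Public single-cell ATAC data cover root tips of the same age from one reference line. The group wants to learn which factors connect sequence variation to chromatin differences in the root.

Test motif disruption separately within each cell type's accessible regions. A root tip contains epidermis, cortex, endodermis and other tissues, and a factor restricted to one influences few peaks. In a single pooled test, unrelated caQTLs and nonfunctional motif matches dilute its enrichment. Matching controls on GC content or allele frequency leaves that dilution in place.

1. Define region sets from the single-cell data. One reference line suffices because it supplies only coordinates. Topic modeling, which groups co-accessible regions, suits the root's continuous differentiation. Threshold each topic's region probabilities, verify that the regions are open in the expected cells, discard batch topics, and keep broadly open regions as separate sets.

2. Within each set, take the bulk caQTLs as foreground and the tested, non-associated SNPs **in that same set** as controls. This restriction is essential. Endodermal regions are naturally rich in endodermal motifs, so controls from elsewhere would make ordinary sequence composition look like a genetic effect.

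3. Compute delta = motif score of the more accessible allele − motif score of the less accessible allele. Begin by calling |delta| > 2 altered, and try neighboring cutoffs for your scoring scale.

4. Apply Fisher's exact test to caQTL status against alteration for every motif and set. Correct over all combinations and group redundant motifs. Filter cautiously, since a real signal may involve only a few dozen caQTLs.

5. Total each motif's deltas over the set's caQTLs. Positive totals suggest opening, and negative totals suggest closing.

6. Run the pooled test as well for factors active throughout the root.

Check that the caQTLs altering each hit lie in regions preferentially open in cells expressing a candidate factor, then seek binding or perturbation evidence. The procedure cannot recover caQTLs missed in bulk. Evidence for the size of its benefit is limited, so compare it with a covariate-matched pooled test on your own data.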